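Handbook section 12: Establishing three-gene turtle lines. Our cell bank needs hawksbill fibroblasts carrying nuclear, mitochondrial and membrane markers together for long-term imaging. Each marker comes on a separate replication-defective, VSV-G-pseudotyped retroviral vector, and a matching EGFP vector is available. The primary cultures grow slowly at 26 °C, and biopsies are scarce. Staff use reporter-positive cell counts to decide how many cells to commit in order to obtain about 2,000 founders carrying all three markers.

1. Plan to infect at 37 °C and grow at 26 °C. Leaving the cells cool throughout seems protective, but delivery is poor there, and the loss compounds with each vector. Vector enzymes may need the warmth, though this explanation is untested.

2. Pilot EGFP in replicate wells at 26, 30 and 37 °C, at biosafety level 2, because evidence across species is thin. Keep batch, dose and duration fixed. At each temperature, include vector-free wells with and without polybrene to distinguish chemical from heat damage. Pick the condition leaving the most healthy, dividing, fluorescent cells. If heat injures them, use a shorter exposure or 30 °C.

3. Calculate the starting number as N = 2,000/p³, where p is the single-vector efficiency at the dose each vector will have in the mixture. This assumes independent infection. If p is one third, you need 54,000 cells before allowing for losses. Halving p raises that eightfold, to 432,000, so settle temperature before budgeting cells or adding more vector.

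4. Grow the cells to about 40% confluence in six-well plates at 26 °C, leaving room for division. Give each well 1 mL pooled filtered supernatant and 1 mL complete medium, with 4–8 µg/mL polybrene to aid attachment of the vector.

5. Unless the pilot indicates otherwise, incubate at 37 °C in humidified 5% CO₂ for 12–20 hours. Sixteen hours fits conveniently overnight.

6. Exchange the inoculum for 2 mL fresh medium and move the plates back to 26 °C. Tolerating one warm night does not mean the cells can live at that temperature.

7. Count triple-positive cells around day three and again on days five to seven, since these cultures divide slowly.

8. Before banking, confirm each product by protein or activity assay, and compare morphology and karyotype with the parental culture to catch unwanted changes.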